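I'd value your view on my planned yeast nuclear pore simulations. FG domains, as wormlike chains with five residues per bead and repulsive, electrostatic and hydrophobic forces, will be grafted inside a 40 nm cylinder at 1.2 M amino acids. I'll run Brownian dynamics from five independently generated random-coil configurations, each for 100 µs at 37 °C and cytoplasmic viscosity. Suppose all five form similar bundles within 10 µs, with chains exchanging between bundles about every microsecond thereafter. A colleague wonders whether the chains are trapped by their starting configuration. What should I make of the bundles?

Your colleague's concern comes down to competing timescales. Trapping would require chains to remember their initial neighbours for a good part of 100 µs. Yours change bundles about every microsecond, giving roughly 90 exchange times after assembly in each run. Whole-chain shapes may relax more slowly, perhaps over several to tens of microseconds, but five independent starts would hardly converge within 10 µs if that memory dictated the structure.

I also considered whether crowding alone could force the chains together. At 1.2 M you have about 0.7 residues per cubic nanometre, or roughly 130 mg/mL, filling only about a tenth of the volume. That is enough for chains to overlap, but far short of jamming, and it leaves ample room for bundles and voids to rearrange.

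I would read the bundles as reproducible, dynamic structures intrinsic to your model under these conditions, with no sign of trapping by the starting configuration. Discard the first 10 µs or a little more, and report bundle sizes and exchange times from the remainder. The agreement between runs and the continuing exchange answer your colleague, while how closely real pores match depends on your force field.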